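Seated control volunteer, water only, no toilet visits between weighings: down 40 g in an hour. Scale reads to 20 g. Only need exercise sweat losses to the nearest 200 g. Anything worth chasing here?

No, that's normal. A seated adult typically loses roughly 30 to 50 g an hour, mostly as water evaporating from the skin and airways, with a little as exhaled carbon. Your 40 g is also only two scale divisions, and just a fifth of the 200 g you care about, so it needs no correction.

Carry on with the exercise trials, where the errors that matter are more mundane:

- Weigh people nude or in the same dry kit after towelling off, since wet clothing and hair can hold a few hundred grams.
- Weigh drink bottles before and after, and don't let anyone spit or pour water over themselves.
- Have them empty their bladder before the first weighing, and collect any urine passed before the second.

Take sweat loss as the fall in body mass, plus drink consumed, minus urine passed.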